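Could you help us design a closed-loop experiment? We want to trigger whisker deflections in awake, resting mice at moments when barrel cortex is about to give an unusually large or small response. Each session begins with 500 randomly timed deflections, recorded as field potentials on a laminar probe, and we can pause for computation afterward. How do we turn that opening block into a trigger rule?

Your trigger can separate responses only as well as you forecast them, so spend the pause fitting the frequency band that describes cortical state. The standard 1–5 Hz index, borrowed from anesthetized animals, overlooks faster waking fluctuations and can cost roughly a third of your explained variance.

Stream one layer 4 channel, since more should add little. Calculate its voltage level (last 10 ms minus the mean from 1000 to 200 ms earlier) and its two-second ratio, power(a–b Hz)/power(1–50 Hz). Use only causal filters.

Set aside 150 trials. On the remainder, reduce the first 25 ms of each response, minus onset voltage, to two principal components. Predict their weights by classifying quintiles with a support vector machine and assigning quintile means. Cross-validate in five folds, trying several values of a from 1 Hz and sweeping b from 5 to at least 40 Hz. If time runs out, use 1–27 Hz.

On the reserved trials, confirm that the winner beats 1–5 Hz by over two resampling standard errors and fails after shuffling. Then freeze it and trigger on its highest and lowest forecasts.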